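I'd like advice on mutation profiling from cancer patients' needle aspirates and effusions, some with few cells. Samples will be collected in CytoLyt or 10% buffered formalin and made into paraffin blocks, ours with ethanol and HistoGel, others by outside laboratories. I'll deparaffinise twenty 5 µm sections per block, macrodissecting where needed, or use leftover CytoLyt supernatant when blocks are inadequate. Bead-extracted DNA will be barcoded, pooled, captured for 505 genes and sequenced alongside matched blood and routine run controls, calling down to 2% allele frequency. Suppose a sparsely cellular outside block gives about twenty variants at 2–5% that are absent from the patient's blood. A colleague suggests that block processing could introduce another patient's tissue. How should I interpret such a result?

Cell blocks pass through shared baths, moulds and instruments, where they can pick up stray tissue. That hardly matters in a large specimen, but it can supply a sizeable share of a scant block's DNA. Another person's inherited variants then look somatic because they are absent from your patient's blood. Just 4–10% foreign DNA puts heterozygous variants at 2–5%, and population filters can remove the common ones while leaving a plausible list of rare “mutations”. Run controls never passed through that processing.

Your colleague's explanation is therefore a serious possibility, and I would hold the report. In the unfiltered reads, examine common SNPs where the blood is homozygous. Foreign alleles at many such sites would establish a mixture. If they are absent, consider formalin damage, especially with mostly C>T/G>A changes, or a genuinely low tumour fraction.

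If contamination is confirmed, report neither these variants nor a mutation burden, since even a recognised driver could be someone else's. Repeat on leftover CytoLyt supernatant, if available, or a new sample, because recutting the block may reproduce the contamination.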